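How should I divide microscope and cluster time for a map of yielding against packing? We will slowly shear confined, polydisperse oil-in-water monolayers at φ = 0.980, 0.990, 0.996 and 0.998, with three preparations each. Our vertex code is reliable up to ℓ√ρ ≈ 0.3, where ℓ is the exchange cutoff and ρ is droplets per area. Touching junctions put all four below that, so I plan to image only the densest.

Your schedule rests on a threshold derived by letting a local change run smoothly to completion. Even very slow shear can produce sudden local events, and if exchanges start earlier, you need a larger cutoff. You would then have simulated late yielding, and skipped imaging the very samples the code cannot handle.

In these emulsions, contacts can collapse with around one junction width of flat film left, with or without adhesion. The cause is unknown. In ℓ√ρ = α√(1−φ), matching yielding takes α near 4.4 instead of 2.0, though that value is model dependent. Your four packings then give about 0.62, 0.44, 0.28 and 0.20.

Book imaging for all four, and reserve cluster time for the densest two. Measure collapse onset and yield elongation in those first, fit α, and check it against the filmed junction separations. For 0.980 and 0.990, measure yielding directly in all three preparations.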